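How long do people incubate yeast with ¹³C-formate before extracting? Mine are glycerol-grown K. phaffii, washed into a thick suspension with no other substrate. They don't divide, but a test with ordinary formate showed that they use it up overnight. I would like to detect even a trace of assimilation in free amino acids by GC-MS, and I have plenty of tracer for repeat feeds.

The usual approach is to refeed for as long as possible, but that assumes label stays where it lands. Free amino acids are continually replaced. With only one NADH gained per formate, the cells probably run short of the energy needed for assimilation, and carbon from old biomass washes the label out. Three days can therefore give a weaker signal than one, though methionine may escape the decline. Schedules for methanol, a richer fuel, do not transfer.

Extract at about 24 hours, while formate is still disappearing. At each feed, every 5 to 12 hours, subtract the residual concentration from the concentration just after the last feed, then divide by elapsed time and cell density. Should that rate plunge earlier, extract then. Compare M+0 fractions with parallel cultures given unlabelled formate, starting with serine and methionine, and trust only drops larger than both measurement error and replicate scatter.

The best hour is not well established. Extra samples at 2 and 72 hours will show where label enters and whether yours fades.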